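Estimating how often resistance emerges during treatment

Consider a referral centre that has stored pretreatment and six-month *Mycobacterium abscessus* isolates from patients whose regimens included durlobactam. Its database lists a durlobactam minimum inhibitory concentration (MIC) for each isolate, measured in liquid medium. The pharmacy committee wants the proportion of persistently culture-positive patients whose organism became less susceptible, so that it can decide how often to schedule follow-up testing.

A proportion is only as good as the classification behind it, and here the pairs must first be remeasured by agar dilution. Acquired durlobactam resistance can be nearly invisible in broth. Loss of PonA1 can lift the agar MIC more than sixteenfold while the broth value doubles at most. The database could therefore suggest that resistance never emerges even if it is common, and adding patients would not remove the bias.

Retest all pairs, including those that look stable. Spot 15 µL of culture at OD600 0.05 onto 7H10 agar containing twofold dilutions from 1 to at least 128 mg/L. Include drug-free wells and a susceptible reference, and read after five days at 37 °C.

Count a patient when the later agar MIC is at least four times the baseline in independent runs and sequencing confirms relatedness. Divide that count by the number of patients with related, evaluable pairs.

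Present the result as laboratory-defined reduced susceptibility. The evidence comes from one strain background, and the consequences for treatment remain unknown.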